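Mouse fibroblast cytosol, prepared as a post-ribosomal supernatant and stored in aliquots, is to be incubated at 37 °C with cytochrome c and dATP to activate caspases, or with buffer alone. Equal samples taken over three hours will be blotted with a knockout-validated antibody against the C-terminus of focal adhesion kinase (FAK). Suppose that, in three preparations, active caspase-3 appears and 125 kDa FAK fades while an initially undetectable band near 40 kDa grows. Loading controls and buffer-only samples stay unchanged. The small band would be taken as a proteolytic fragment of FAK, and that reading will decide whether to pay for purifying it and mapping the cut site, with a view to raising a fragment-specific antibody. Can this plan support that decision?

The first thing I'd wonder is whether a 40 kDa band has to come from cutting at all. FAK has a separately expressed C-terminal form, FRNK, of about that size, and your antibody could well recognize it. In intact cells that would be a real ambiguity. Here, though, the band starts undetectable and grows in cytosol with the nuclei and ribosomes removed. A few stray ribosomes, without a sustained energy supply, aren't going to make a rising band of new protein, so it has to come from something already in the tube.

Could existing FRNK just become visible? You're sampling equal amounts of a closed reaction, with no membranes or cytoskeleton left to release it, and a denaturing gel removes masking by binding partners. Could FAK just be decaying at 37 °C, or the loading drifting? The unchanged buffer samples and loading controls answer both.

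Then there's the cytochrome c you add, but that's about 12 kDa and present from the start. Activation also cuts plenty of other proteins, so one might expose a cross-reacting end that knockout validation never tested. But that would require an otherwise specific antibody to pick up a stranger just as its real target disappears, in all three preparations. It's a remote possibility, and identifying the purified band is exactly what would expose it, before you pay for an antibody.

Do the sizes work? Taking 40 kDa from 125 leaves about 85, which a C-terminal antibody wouldn't see, so one new band is what you'd expect. The intensities needn't balance, because the two sizes transfer differently and the fragment may be cut further.

The time course doesn't tell you that caspase-3 itself makes the cut, since another protease activated in the cascade could do it. But you only need a FAK fragment with an end to map, whichever enzyme produces it.

So yes, the plan supports the decision. Run it as described, and if you get that pattern, pay for the purification and mapping.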